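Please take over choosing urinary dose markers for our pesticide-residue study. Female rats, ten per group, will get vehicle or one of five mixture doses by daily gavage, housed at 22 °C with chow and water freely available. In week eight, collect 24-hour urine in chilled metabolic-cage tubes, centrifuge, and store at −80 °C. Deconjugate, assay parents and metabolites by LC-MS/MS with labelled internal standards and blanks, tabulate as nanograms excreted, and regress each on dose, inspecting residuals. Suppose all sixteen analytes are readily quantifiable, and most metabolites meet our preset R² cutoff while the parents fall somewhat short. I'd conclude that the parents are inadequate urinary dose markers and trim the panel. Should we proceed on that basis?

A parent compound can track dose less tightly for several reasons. Metabolism varies between rats, although poor sensitivity is unlikely when everything is readily quantifiable. Before blaming the compounds, could the calculation itself be adding scatter? Nanograms excreted is concentration times urine volume, which improves the fit only if larger volumes really are more dilute in that analyte.

Your rats share the same housing and are sampled over a whole day, so there may be little dilution noise to remove, while incomplete collection puts error into every volume. The parents are most at risk. Lipophilic compounds tend to be passively reabsorbed in the kidney, which can leave their concentration nearly independent of flow. Two rats with equal doses and equal concentrations would then differ twofold in amount simply because one passed twice as much urine. I can't tell how large the effect is here, but it could explain a modest shortfall.

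I would run the study and, before trimming, refit each analyte using its unadjusted concentration beside the fit for amount. Retain any parent that meets your cutoff as a concentration, and call inadequate only those that fail on both measures.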